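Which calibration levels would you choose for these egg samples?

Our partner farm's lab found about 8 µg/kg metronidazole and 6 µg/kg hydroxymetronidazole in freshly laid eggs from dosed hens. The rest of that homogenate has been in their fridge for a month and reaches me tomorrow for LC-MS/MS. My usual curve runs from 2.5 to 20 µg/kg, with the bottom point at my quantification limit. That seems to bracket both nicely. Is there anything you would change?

Yes, go considerably lower, because those values describe the egg a month ago. Both compounds are lost under refrigeration. For a month at 4 °C, estimate what remains as follows:

Metronidazole: 8 × 0.40 ≈ 3 µg/kg.

Hydroxymetronidazole: 6 × 0.25 = 1.5 µg/kg.

The first is uncomfortably close to your limit and the second is beneath it. Adding lower standards alone will not lower that limit. Switch to a more sensitive preparation, such as solid-phase extraction followed by concentration. If its validated range permits, use matrix-matched levels of 0.5, 1, 2, 5 and 10 µg/kg.

Ask the farm to freeze single-use portions at −20 °C today to protect what is left. Next time, have that done on collection day, since both compounds keep for a month frozen and your usual curve would then work.

The multipliers come from sparse evidence, so try a few replicates against fresh standards before committing the batch. Report what you measure, uncorrected, along with the storage history. Deuterated standards cannot compensate for earlier losses, and a missing peak would not contradict the farm's finding.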